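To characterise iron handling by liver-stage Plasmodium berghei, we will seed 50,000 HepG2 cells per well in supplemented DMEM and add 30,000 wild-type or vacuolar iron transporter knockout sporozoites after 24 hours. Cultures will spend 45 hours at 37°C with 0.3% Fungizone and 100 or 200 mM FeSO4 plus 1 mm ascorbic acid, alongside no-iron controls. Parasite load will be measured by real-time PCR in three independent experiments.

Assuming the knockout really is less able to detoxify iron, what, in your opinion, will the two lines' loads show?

As written, both lines will give negligible or uninterpretable loads with iron, because the host cells will die. HepG2 cells can tolerate roughly 100–200 µM FeSO4, but 100–200 mM is a thousand times that. It would acidify the medium, precipitate heavily and, with ascorbate, cause severe oxidative damage well before 45 hours. Only the no-iron wells would be informative.

This is probably a unit error. Correct it to 100 or 200 µM, write the ascorbate as 1 mM, and confirm viability in uninfected cells. At those doses, the knockout's load should fall further than the wild type's as iron increases, each relative to its own no-iron control.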